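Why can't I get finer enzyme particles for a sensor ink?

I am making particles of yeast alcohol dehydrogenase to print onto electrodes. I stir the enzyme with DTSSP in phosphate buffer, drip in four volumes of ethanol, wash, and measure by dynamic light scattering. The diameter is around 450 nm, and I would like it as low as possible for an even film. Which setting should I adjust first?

Most people would change the ethanol ratio or add more crosslinker. The ratio may do little, while extra DTSSP during precipitation can make particles grow, probably by locking neighboring clusters together.

Change the order instead. Precipitate without DTSSP, spin down, and sonicate into amine-free buffer. Then fix with 5 mM DTSSP for an hour at 4 °C, quench with 30 mM Tris and wash.

This is unproven for your enzyme, so compare diameter, recovery and activity with your present preparation. Should the pellet redissolve, include only enough early crosslinker to keep it particulate.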